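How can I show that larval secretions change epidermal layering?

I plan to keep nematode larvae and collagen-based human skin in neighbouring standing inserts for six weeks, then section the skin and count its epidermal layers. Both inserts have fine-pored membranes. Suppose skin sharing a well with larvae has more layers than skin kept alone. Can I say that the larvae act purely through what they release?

Confirm that the skin's cells stay away from the larvae before you say that. During weeks of co-culture in this layout, cells can appear in the larval insert and embed living larvae in cells and matrix. Your skin could then be responding to signals from cells touching the larvae. Secretions might still be responsible, but the layout would no longer show it.

Labs get differing results, so test your own plates. Build skin from cells carrying a stable marker that the larvae lack. Keep some larvae beside it and others in separate wells beside cell-free gel, handle them identically for all six weeks, and image them. Marked cells on the larvae beside skin show that separation failed.

Why would cells turn up there? Fibroblasts probably migrate from the tissue, although cells could be carried in during handling or with the larvae and then multiply. The route is unknown, so don't rely on finer pores. You needn't settle it to proceed: run the marker check, and if cells cross, first try giving separately housed skin filtered medium from larvae kept alone.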